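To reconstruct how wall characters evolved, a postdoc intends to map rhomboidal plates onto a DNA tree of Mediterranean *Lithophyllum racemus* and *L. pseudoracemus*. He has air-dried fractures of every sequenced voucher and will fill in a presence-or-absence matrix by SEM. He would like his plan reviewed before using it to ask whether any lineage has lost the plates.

Most people would code the epithallial and meristem walls and give indistinct ones a zero. That could manufacture evolutionary losses. Within single specimens of these species, hypothallial crystallites are neatly rhomboidal, whereas perithallial and often epithallial ones are irregular. Because laboratories disagree about this, he should first score all three tissues in a few vouchers, with labels masked and fracture and magnification matched. Clear rhomboids in the standard walls still count. For the remaining vouchers, he should leave the matrix blank until he has tried the hypothallus.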